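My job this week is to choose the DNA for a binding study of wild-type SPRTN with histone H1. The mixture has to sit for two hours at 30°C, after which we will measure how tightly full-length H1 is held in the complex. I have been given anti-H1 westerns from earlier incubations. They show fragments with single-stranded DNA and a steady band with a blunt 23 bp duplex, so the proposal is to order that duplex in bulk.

The affinity will only mean something if H1 survives the incubation, and these westerns cannot establish that. Blunt duplexes this short can activate SPRTN to take roughly 2 kDa off H1's C-terminus. About nine tenths of the protein remains, so it can blot like the original. We could end up measuring a truncated histone that has lost part of its DNA-binding tail.

Before ordering, I will put Cy5 on a cysteine at H1's last position and remove the excess dye. I will mix 1 µM of this with 2 µM SPRTN and 2.7 µM purified duplex in 150 mM NaCl at pH 7.4, sampling across our two hours at 30°C. Then I will scan an unstained Tris-Tricine gel, front included, looking especially near 2 kDa.

If peptide builds up beyond the no-DNA and no-enzyme lanes while full-length fluorescence drops, that mixture is unsuitable. I expect it will, so I will test catalytically inactive SPRTN alongside as the likely replacement. Any change of DNA length or salt will need the same check.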